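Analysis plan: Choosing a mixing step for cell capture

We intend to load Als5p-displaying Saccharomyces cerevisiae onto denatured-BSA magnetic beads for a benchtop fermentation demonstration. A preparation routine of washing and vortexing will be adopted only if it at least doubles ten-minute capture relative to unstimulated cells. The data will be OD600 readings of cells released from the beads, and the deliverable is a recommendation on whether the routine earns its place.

The denominator will come from never-centrifuged cells. In this system, a single spin and gentle resuspension increases initial adhesion and aggregation about 1.7-fold. A washed control would therefore hide part of the routine's benefit. If the true gain were threefold, it would appear to be about 3 ÷ 1.7 = 1.8, and we would wrongly reject the routine.

At least two cultures will be grown to an OD of 1.0 or more in supplemented selective synthetic medium containing 2% galactose and 50 mM MOPS, pH 5.5. Each will supply three 1 ml reference aliquots, pipetted gently and assayed in that medium, and three aliquots for washing and vortexing. All will receive one bead per ten cells and 10 minutes at 170 rpm and 24°C, followed by identical bead recovery and reading.

For each culture, gain will equal mean treated OD600 divided by mean reference OD600. This ratio covers the whole routine, including the wash. We will recommend adoption if the average gain over never-centrifuged cells is at least 2.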